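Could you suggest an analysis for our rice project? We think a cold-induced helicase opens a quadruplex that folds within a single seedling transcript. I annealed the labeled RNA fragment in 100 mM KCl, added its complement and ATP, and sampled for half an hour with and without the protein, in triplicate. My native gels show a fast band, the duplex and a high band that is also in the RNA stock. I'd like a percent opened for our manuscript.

Start with that high band. If it is intermolecular quadruplex, it could account for all your duplex without any single-molecule folds opening.

1. Identify the bands using folded RNA, a duplex marker and a lithium annealing, which should weaken the high band.
2. Follow each band as a proportion of total lane signal.
3. Report percent opened as 100 × [1 − m(t)/m(0)], where m is the intramolecular proportion.
4. Credit the helicase only if m reproducibly drops more than without protein.

Selective unfolding has little evidence behind it so far, and your enzyme may open both forms.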